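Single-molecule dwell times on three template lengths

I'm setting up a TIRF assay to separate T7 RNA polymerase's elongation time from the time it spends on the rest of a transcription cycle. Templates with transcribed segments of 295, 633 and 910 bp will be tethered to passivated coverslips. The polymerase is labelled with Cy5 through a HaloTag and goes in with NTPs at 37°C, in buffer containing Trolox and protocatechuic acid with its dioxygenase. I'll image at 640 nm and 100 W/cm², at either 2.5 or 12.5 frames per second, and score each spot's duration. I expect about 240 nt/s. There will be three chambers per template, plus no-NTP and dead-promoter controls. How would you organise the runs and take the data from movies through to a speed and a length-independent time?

At 240 nt/s, I expect elongation to take about 1.2, 2.6 and 3.8 seconds. The shortest spans only three frames at 2.5 frames per second, but fifteen at 12.5. NTP consumption by so few templates is negligible.

Could Cy5 bleach first? This illumination gives roughly 200,000 excitations per second, and a protected dye surviving roughly ten million would last about 50 seconds. That truncates around a tenth of the longest events and biases the slope by several percent. A lifetime near ten seconds would matter considerably, but seems unlikely with fresh scavenger and Trolox. I'd measure it on immobilised labelled polymerase under identical illumination.

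I'd go ahead, interleaving templates across days with fresh buffer, using 12.5 frames per second throughout and the slower rate as a cross-check. I'd correct drift, detect spots, bridge brief blinks and treat events cut off by the movie's end as censored. The controls identify sticking and brief nonproductive binding, which I'd model separately from the delayed, peaked population of productive dwells. I'd then regress each chamber's mean productive dwell, corrected for bleaching, against length. The inverse slope gives speed, with about 4.2 ms per nucleotide expected. The intercept gives the length-independent bound time, including initiation and release but excluding the wait between polymerases.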